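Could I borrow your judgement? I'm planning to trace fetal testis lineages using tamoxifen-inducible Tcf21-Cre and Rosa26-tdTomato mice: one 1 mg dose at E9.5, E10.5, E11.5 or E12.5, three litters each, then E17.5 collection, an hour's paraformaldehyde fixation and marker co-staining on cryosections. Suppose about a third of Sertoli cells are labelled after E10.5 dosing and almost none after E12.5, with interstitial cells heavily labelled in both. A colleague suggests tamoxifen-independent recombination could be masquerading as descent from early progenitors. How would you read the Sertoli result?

The obvious reading is that Tcf21-expressing cells in the early gonad give rise to both Sertoli and interstitial cells, and that by the time an E12.5 dose acts, the cells still expressing Tcf21 have essentially stopped contributing to the Sertoli population. That fits the biology, since Sertoli cells are specified at roughly E10.5 to E12 and then expand mainly by their own division.

Could leak produce the same picture? The tdTomato reporter does recombine easily, so it's a reasonable thought. But to explain your result, leak would have to mark something approaching a third of Sertoli cells regardless of when you injected. Your E12.5 embryos carry the same alleles, are collected at the same age, and have had just as long to accumulate spontaneous recombination. Almost none of their Sertoli cells are red, and that small number is the ceiling on leak in this lineage. Nor did the later dose simply leave you with a dead reporter or failed detection, because the interstitium in those sections is bright.

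When describing the timing, I'd allow roughly a day or a little more for tamoxifen to act, so the E10.5 dose marks cells expressing Tcf21 from about E10.5 to E12.

So the Sertoli labelling is tamoxifen-dependent, and your reading holds. At least about a third of Sertoli cells descend from cells expressing Tcf21 in that early window, whereas the later Tcf21 population contributes almost none.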